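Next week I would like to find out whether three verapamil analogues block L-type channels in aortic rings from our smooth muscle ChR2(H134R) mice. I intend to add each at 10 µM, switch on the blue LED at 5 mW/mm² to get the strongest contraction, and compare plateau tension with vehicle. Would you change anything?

Yes, turn the LED down a hundredfold. At 5 mW/mm², the aorta contracts almost fully even with L-type channels blocked, probably through calcium entering via ChR2, so good analogues could appear useless. Prolonged bright light also raises pH in isolated aortic cells.

Keeping under 0.1 mW/mm² avoids both problems. At 0.05 you will get only about a third of maximal force, but nifedipine abolishes that contraction. Test your analogues on fresh rings at 0.05 mW/mm², measured at the tissue, alongside 1 µM nifedipine as your positive control.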